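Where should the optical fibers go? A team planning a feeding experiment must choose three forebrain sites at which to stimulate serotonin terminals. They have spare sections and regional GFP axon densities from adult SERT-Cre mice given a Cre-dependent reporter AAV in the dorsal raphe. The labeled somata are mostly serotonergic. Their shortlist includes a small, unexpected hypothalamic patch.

A choice based on GFP alone could commit months of implants to a site that the injected serotonin neurons barely supply.

The virus enters both serotonin neurons and their more numerous neighbors, a few of which express it without Cre. GFP length in a region is therefore G = S + N, where S is serotonergic and N is stray. Stray axons may make up around 1–10% of the ascending bundle, although this is poorly established for FLEX vectors. Their share in a target depends on where they end, so soma counts cannot supply a correction.

S must therefore be measured locally. Co-stain every shortlisted field for GFP, serotonin transporter and serotonin. In confocal stacks, measure C, the GFP length along which either marker continues through adjacent planes. Calculate specificity as C/G for each region and mouse, and confirmed density as C/V, where V is the sampled volume.

Faint staining can make C underestimate S, so call G − C unconfirmed. Choose implant sites among confirmed terminal fields using C/V, and keep the hypothalamic patch only if it qualifies.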